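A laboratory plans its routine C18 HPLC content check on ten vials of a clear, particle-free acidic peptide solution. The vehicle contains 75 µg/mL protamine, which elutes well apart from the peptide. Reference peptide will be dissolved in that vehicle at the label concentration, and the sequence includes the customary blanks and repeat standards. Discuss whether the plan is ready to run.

A good answer notes that the analyte crosses an extensive surface, where weak contacts can hold some back. This distorts an assay when standards and samples lose different fractions, or when a strong injection leaves residue for a weak one.

Acidic peptides can behave this way, probably through adsorption, especially when protamine is lacking. Water standards then make protamine-containing samples read high, and stronger gradients may not stop the carry-over. Nanoparticle loading assays therefore add 75 µg/mL protamine throughout.

Here, however, the vehicle already supplies that amount to reference and samples alike, and their nominal peptide concentrations match. Neither imbalance is present, so the laboratory should run the sequence as written.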